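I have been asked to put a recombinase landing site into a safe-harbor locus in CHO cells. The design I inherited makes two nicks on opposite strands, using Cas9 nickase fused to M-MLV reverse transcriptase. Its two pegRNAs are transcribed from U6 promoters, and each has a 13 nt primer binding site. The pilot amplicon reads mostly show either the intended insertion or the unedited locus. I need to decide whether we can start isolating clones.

Do those short binding sites need changing? They would worry me if LINE-1 ORF2p were copying a polyadenylated RNA. That enzyme favors poly(A) and tolerates mismatched primers, so it can apparently start on the tail and spoil the first-strand junction. I would then want sites near 30 nt.

My enzyme is M-MLV, though, and U6 pegRNAs have no poly(A) tail. Thirteen bases is an ordinary length for this system. I will keep the design, count precise edits and indels as usual, and go on to isolate and sequence clones.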